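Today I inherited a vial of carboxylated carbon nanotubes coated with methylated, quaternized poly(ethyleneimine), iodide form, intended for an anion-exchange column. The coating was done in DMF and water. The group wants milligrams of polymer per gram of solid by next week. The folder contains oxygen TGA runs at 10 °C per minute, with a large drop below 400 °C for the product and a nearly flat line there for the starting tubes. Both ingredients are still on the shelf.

It is tempting to subtract one trace from the other, but that assumes the tubes are just as stable inside their coating. They may well burn with it, in which case I could claim double or triple the polymer actually present. The flat blank only describes tubes that have no polymer on them.

I will quantify from nitrogen instead. First I must wash out loose polymer and DMF, since both would add nitrogen, and dry everything thoroughly. Then I will request replicate CHN measurements on the product, the starting tubes and the actual iodide polymer. Ordinary poly(ethyleneimine) would be a bad reference because the methyl groups and heavy iodide greatly lower the nitrogen percentage.

My answer in mg/g will be 1000 × (N_product − N_start)/(N_polymer − N_start), as long as the nitrogen increase is well beyond the scatter. I should state that this assumes the bound polymer matches the neat material, counterions included.

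The case for early burning is indirect and narrow, so I cannot simply divide the TGA figure by three. I will see whether the drop exceeds what the calculated polymer and the blank can explain. If the analysis is late, the group gets a mass loss with no loading attached.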